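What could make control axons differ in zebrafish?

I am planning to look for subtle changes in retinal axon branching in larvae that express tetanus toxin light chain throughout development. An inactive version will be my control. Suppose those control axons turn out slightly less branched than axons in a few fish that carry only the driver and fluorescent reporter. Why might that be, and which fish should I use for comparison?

The reason would be open. An inactive toxin control can slightly alter branching in one Drosophila interneuron, on thin evidence and with no known cause, so in fish this is only a risk to check. Chance, genetic background and residual activity are all possible. Whatever the reason, a control that shifts the same way as your treatment shrinks the measured effect. Check reporter brightness, a backcrossed line and an unrelated transgene before blaming residual activity. Keep both controls, rear them with the active-toxin fish, score blind and report all three comparisons with confidence intervals.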